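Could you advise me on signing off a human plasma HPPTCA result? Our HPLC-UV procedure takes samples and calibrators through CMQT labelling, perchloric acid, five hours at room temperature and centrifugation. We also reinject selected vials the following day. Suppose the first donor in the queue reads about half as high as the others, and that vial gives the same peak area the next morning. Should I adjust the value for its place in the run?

No adjustment is needed. Early injection makes HPPTCA read low when a sample is still within the roughly five hours of peak growth that follow label and acid, while its calibrators have finished reacting. Your sample and calibrators all spend those hours at room temperature before the run begins, so even the first vial has reached a level that lasts at least 48 hours. An unchanged peak the next morning confirms that the signal had levelled off. Apply your ordinary acceptance checks and report the low value as measured.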